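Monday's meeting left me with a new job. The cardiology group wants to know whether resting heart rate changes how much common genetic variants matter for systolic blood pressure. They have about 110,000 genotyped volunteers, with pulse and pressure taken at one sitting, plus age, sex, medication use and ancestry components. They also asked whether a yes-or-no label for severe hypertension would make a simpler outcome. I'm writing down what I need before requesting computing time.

My first instinct is to build an interaction score and multiply it by measured pulse. But nobody assigned these people their heart rates. Pulse is heritable, and pressure could plausibly modify its genetics.

Let me follow that through, writing H for heart rate and P for pressure. If H includes g×P for some genetic value g, my interaction score will partly reconstruct g. Multiplying by H then produces something like g²×P, so the outcome has leaked into its own predictor. Fresh samples would have the same leak, and robust errors would only change the uncertainty around a biased coefficient. The additive score for H is free of g×P, so that is what I'll multiply by.

First, I'll drop relatives, standardize H and P, and set aside a fifth of the volunteers. In the other four fifths, I'll run P ~ aG + H + b(G×H) + covariates for every variant, followed by H ~ dG + covariates.

Next, in the reserved fifth, I'll form S_add = ΣaG, S_int = ΣbG and S_H = ΣdG and standardize them. If S_H hardly predicts pulse, this route is closed. Otherwise I'll test β₄ in:

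**P = β₀ + β₁S_add + β₂H + β₃S_int + β₄(S_int×S_H) + covariates + ε**

Measured pulse and S_int both stay as main effects. Then I'll start over with pulse as the outcome, running two new scans and putting the pressure score in the product. I'll correct for the two directions.

A single significant direction counts only if the opposite test had a fair chance. Two could mean mutual modification. Anything that shows up solely with measured pulse stays undecided, and I won't describe any result as causal.

I'll advise against the binary label, since using S_H already costs power. And because the method's backing is mostly simulation, I'll budget for null and one-way simulations on our genotypes, analyzed both ways, with and without noise that varies with the exposure.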